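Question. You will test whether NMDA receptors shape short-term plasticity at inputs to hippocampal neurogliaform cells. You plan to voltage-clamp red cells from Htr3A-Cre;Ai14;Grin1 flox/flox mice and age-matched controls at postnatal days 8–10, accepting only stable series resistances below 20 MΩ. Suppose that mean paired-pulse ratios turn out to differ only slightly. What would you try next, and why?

Model answer. Poor electrical access is an unlikely explanation, because such recordings are excluded.

The comparison assumes that a manipulation has worked in every marked cell. Wherever some cells escape, their normal responses dilute the effect. Cultures given several plasmids show this pattern: many cells expressing one fail to express all the others, so a single marker overcounts successes.

Here red fluorescence is the marker, and receptor loss is the unverified success. Pooling could halve a real difference and lead us to dismiss the receptor.

Under Htr3A-Cre, roughly a quarter of labelled cells have no synaptic NMDA current, while half keep NMDA/AMPA ratios above 1. The reason is unknown, and waiting until days 16–21 doesn't help. Nkx2.1-Cre nearly eliminates the current with the same allele, so each driver needs calibrating.

I would therefore repeat the experiment, finishing each recording with the AMPA peak at −70 mV and, after AMPA blockade, the NMDA peak at +50 mV, with GABA receptors blocked throughout. I would split cells at the lowest NMDA/AMPA ratio of matched controls, then compare affected cells with escapers in the same slices.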